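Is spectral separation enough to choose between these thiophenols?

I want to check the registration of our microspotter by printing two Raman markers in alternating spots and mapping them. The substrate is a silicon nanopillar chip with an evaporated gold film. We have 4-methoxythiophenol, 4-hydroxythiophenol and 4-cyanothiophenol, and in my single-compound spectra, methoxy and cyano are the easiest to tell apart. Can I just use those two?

Thiophenols with electron-donating substituents, including methoxy, weaken the charge that keeps citrate gold particles suspended. That is why reporters for such colloids are shortlisted by positive Hammett σp before their spectra are compared.

Your gold, however, is a film fixed to a chip, so there is no suspension to aggregate and no reason to exclude a donor. Choosing by spectrum is right here. Print methoxy and cyano, rinse off unbound thiol, and map one distinctive band for each, using your single-compound spectra as references.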